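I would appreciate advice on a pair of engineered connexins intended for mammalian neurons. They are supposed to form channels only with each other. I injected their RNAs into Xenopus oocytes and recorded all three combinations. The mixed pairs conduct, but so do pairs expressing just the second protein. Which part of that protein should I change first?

Change nothing yet. Self-coupling seen in oocytes can be undetectable in mammalian cells, though this is known from only one variant. Patch all three combinations in HEK cells lacking Cx43 and Cx45, about ten pairs each, against untransfected controls, and confirm membrane localization. Keep the design if only the mixed combination conducts above background and the uncertainty excludes leakage that would matter to you. Then include same-variant controls in your animals. Redesign if the second protein also couples to itself in the mammalian cells.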